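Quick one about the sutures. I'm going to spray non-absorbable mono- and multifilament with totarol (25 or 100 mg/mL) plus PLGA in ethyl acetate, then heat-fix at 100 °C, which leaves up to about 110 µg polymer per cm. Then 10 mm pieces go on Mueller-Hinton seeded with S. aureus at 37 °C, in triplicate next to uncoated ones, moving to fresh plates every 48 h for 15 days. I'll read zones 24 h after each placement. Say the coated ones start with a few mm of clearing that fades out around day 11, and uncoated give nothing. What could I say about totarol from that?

Your coated sutures differ from the uncoated ones in PLGA, solvent and heating as well as totarol, so I'd first ask whether those could clear agar. Ethyl acetate boils at 77 °C, and very little should remain in such a thin film after 100 °C. PLGA releases acid, but 110 µg yields under roughly 2 µmol even on complete hydrolysis, spread over weeks and successive plates with some buffering capacity. That is very unlikely to give millimeters of clearing, particularly clearing that is strongest at the start. A PLGA-only suture would document this, and I'd expect no zone.

The fading needs a little care, because a zone requires enough of this poorly soluble compound to diffuse out before the lawn grows. Totarol could remain in the coating after release drops below that level.

You could reasonably say that totarol remains active after coating and heat-fixing, and is released in amounts that inhibit this S. aureus strain for about 11 days under serial transfer, with two-day resolution. Report the last positive reading for each loading and suture type. It wouldn't establish that the coating is then empty, that the bacteria were killed, or that protection lasts as long in tissue.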